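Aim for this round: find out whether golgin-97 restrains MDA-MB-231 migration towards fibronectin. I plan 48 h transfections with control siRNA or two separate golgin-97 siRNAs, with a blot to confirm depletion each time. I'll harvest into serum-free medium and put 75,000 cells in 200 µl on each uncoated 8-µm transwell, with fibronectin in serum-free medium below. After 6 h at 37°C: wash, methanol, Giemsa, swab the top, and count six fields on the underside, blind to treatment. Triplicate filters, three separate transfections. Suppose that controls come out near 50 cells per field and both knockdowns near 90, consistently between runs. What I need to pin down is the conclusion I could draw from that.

A transwell count depends on how many live cells are loaded and what fraction cross and stay attached underneath. Equal numbers go in after the 48 h transfection, so earlier differences in growth are reset at seeding. Could division or death on the filter turn 50 into 90? MDA-MB-231 cells take roughly a day or more to double even in serum, so 6 h could add at most about 20%, and less without serum, against the 80% difference here. Survival would require nearly half the controls to be dead or dying while both knockdowns were spared, in every run. That is implausible in so short an assay with these hardy cells.

The counts therefore reflect migration. Agreement between two separate siRNAs makes an off-target effect unlikely, and confirmed depletion, blind counting and three transfections make the comparison sound.

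I could conclude that depleting golgin-97 increases migration towards fibronectin about 1.8-fold, supporting the idea that golgin-97 normally restrains this migration in MDA-MB-231 cells.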